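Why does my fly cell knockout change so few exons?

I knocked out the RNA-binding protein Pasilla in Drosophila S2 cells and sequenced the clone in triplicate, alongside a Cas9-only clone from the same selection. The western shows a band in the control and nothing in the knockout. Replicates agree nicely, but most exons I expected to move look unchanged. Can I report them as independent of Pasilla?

Best answer: First find out how much Pasilla your control makes. A selected clone can show a band while holding far less protein than its parent. You would then be comparing little with none, which may expose only the most sensitive exons, however well replicates agree. Evidence for such drops comes from one cell line, so check yours.

Blot several control clones beside twofold dilutions of parental S2 lysate, with a loading marker. Use controls near the parental level, and measure exon inclusion in parental cells too. Until then, report that regulation at normal levels remains possible.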